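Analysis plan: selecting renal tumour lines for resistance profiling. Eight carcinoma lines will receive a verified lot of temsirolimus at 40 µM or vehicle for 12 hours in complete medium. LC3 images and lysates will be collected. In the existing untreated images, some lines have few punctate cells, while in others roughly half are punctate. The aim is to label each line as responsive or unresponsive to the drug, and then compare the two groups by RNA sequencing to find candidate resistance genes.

The direction of the LC3 response will be determined for each line before any labels are assigned. The LC3-II level approximates formation rate divided by the clearance rate constant. Where basal flux is high, an effective inhibitor can speed clearance enough to lower that level. Requiring an increase could put responding lines in the resistant group, so the gene list would partly describe baseline autophagy.

1. Each line will receive vehicle, drug, 40 µM chloroquine, and both agents in at least three independent runs. Medium and subconfluent density will be held constant. Viability will be recorded, since the combination can kill cells by 18 hours.

2. We will score at least 200 methanol-fixed cells per condition and report the percentage containing more than 20 puncta. LC3-II will be normalised to actin.

3. Phospho-S6 will be normalised to total S6 and interpreted only without chloroquine, which can partially bring it back.

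4. Runs will be excluded if chloroquine alone produces no accumulation or the drug fails in a known responsive line.

5. Drug-to-vehicle ratios will define each line's direction and range. No common fold-change threshold will be imposed.

6. A line will count as responsive by clearance if both LC3 measures reproducibly decline, chloroquine prevents the decline, and phospho-S6 is lost. A reproducible rise with phospho-S6 loss will also count as responsive.

7. Because reduced formation or cell loss can also lower LC3, formation will be assessed by comparing LC3-II under both agents with chloroquine alone. The punctate percentage saturates and will not be used for this.

8. Only lines retaining phospho-S6 and lacking an LC3 response will enter sequencing as unresponsive. Discordant lines will be retested.

Drug-induced clearance is supported by evidence from a single line at high dose. Baseline staining will therefore alert us to the possibility, while the controls decide each label.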